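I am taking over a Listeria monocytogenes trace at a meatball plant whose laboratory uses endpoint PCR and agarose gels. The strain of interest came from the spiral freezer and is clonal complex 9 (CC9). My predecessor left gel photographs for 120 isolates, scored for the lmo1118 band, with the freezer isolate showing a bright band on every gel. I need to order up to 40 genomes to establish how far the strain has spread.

An empty lane tells me only that this gene did not amplify. Some members of a CC9 clone can lack lmo1118 while their nearest relatives retain it, so the bright control does not justify crossing anything off. Repeating the PCR would not recover a deleted gene either.

What would justify it is a convincing band for another complex. I will find out which ones this plant usually has and run their PCRs in turn on the bandless isolates, beginning with the most common. With qPCR I would calibrate cycle threshold cutoffs locally. Here I must fix template amount and cycle number using known positives and negatives, then accept only correctly sized bands resembling the true positives. Faint bands leave an isolate unassigned. I have no validation for this gel version, so I will sequence a few rejected isolates as a check.

The unassigned isolates go at the top of the order once their species is confirmed, followed by band-positive ones from different rooms and months. My map of the spread will show genomic matches, with unsequenced candidates marked as unresolved.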